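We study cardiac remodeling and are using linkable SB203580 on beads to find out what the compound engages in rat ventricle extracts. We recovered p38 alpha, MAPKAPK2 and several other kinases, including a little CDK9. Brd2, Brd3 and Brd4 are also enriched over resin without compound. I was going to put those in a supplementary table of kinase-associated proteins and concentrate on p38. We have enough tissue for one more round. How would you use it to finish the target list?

Kinase inhibitor beads of quite different chemistries, including linkable SB203580 and VI16743, enrich BRD2, BRD3 and BRD4 as a group. Such compounds can fit bromodomain pockets without resembling acetyl-lysine in any obvious way, and these pockets are well conserved in rats.

Move all three onto your candidate target list as putative direct binders, noting that indirect capture is not excluded. Listing them as kinase-associated could hide targets relevant to your phenotype. Finding CDK9 does not settle the matter, particularly as Brd2 and Brd3 lack the tail motif that connects Brd4 to it.

For this ligand, the case rests on enrichment, so spend the tissue on competition. Divide the extract among vehicle, ligand-free resin and separate concentration series of free compound, JQ1 and MgATP. Free compound checks specificity but cannot distinguish targets from passengers. If JQ1 displaces the Brd proteins and they stay bound while MgATP removes the suspected partner kinase, you have support for direct binding. If one falls in step with that kinase across the MgATP series, favor indirect capture for it.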